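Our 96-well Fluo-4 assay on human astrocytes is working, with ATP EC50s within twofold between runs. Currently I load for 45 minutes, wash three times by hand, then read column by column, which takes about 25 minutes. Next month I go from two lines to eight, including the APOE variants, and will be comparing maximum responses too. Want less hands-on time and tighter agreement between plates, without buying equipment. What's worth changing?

I'd drop the washes first, since they cost time and dislodge cells unevenly. Use a no-wash Fluo-4 kit with a background quencher, loading for 45 minutes at 37°C and then equilibrating for 15 minutes at reading temperature. Compare it with your current method on two split plates before next month. If the quencher or probenecid alters the ATP response, fall back on one gentle buffer exchange.

Next, deal with the 25-minute read, because the last column has longer to leak dye and change temperature. Spread each line across early and late columns, rotate positions between plates, and stagger plate loading by 30 minutes. Identical ATP controls in the first and last columns will reveal any drift.

For comparing maxima, subtract cell-free background, calculate ΔF/F0, and normalize to a final addition of 5 µM ionomycin in each well, or in dedicated wells if a second addition is awkward. Check that this doesn't saturate the detector, and keep the gain fixed. Match confluence at reading, since the lines will grow differently.

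Serum-free buffer can raise APOE3 peaks to APOE4 levels within minutes in immortalized astrocytes. Yours may differ, so before choosing a buffer, test an E3/E4 pair with and without 10% FBS, added after loading and to the ATP. Serum binds ionomycin, so recheck that dose.

Put the same reference line on every plate, keep isogenic APOE pairs together, and run at least three independent platings. Freezing assay-ready cells and single-use ATP aliquots now will save work and tighten agreement further.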